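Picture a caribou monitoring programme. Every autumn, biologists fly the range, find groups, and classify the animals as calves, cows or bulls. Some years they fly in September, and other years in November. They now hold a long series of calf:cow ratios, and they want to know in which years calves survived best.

You might expect later flights to give lower ratios, since calves keep dying. Yet observed ratios can rise, possibly because mothers join visible groups later than other cows. So estimate the date effect. Regress historical ratios on day of year and year, fitting growth and decline periods separately. Call the daily slope b. Pick a reference day within your sampled dates, and subtract b × (survey day − reference day) from each ratio. Repeat at both confidence limits of b, and include sampling error. If a difference between years could vanish, you haven't established a change in survival.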